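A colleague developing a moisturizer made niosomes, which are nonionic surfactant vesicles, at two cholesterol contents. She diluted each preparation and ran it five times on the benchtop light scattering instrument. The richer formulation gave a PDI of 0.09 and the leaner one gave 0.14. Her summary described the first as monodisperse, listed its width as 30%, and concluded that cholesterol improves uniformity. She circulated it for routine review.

Large particles scatter far more light than small ones, and PDI captures only a subtle curvature in the resulting correlation decay. Trace aggregates can thus lift the index of a uniform preparation, while plentiful small particles may leave it under 0.1. Her five runs demonstrate repeatability, but the cholesterol effect could still point the other way. The 30%, obtained as √PDI, should be withdrawn along with "monodisperse."

She should examine both formulations by cryo-TEM for nonvesicular particles and nested membranes. She should then acquire small-angle X-ray scattering at angles low enough to capture the first radius minimum, near q = π/R, with R measured to the membrane center. Fitting radius and thickness distributions separately, with instrumental blurring included, gives the quantity to compare: the radius standard deviation divided by its mean. Multilayered niosomes would need a different model from single shells.

If X-ray access is difficult, she can size several hundred vesicles per formulation from the images. Until then, her summary should give the instrument readings and leave cholesterol's effect unresolved.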